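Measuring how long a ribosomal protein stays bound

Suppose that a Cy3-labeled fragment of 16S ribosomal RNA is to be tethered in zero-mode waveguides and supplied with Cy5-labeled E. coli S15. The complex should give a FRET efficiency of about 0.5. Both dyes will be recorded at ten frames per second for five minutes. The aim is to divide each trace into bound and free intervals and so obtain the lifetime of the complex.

The customary analysis calls a frame bound when A/(A + D) exceeds the midpoint, here 0.25, and its flaw is that the acceptor intensity A can raise this ratio with no change in the donor intensity D. In some waveguide traces the acceptor does wander independently. Large excursions then enter the lifetime distribution as though they were complexes.

The remedy is to demand a fall in the donor along with the rise in the acceptor. Begin by viewing the channels together and marking traces with a wandering acceptor over a flat donor. Exclude intervals in which the donor blinks or bleaches to background, as these can imitate the required fall. For each marked trace, estimate the donor intensity without FRET, D0, for which the median of the upper donor plateau is a reasonable first choice. Then evaluate, frame by frame,

M(t) = A(t) × [D(t) − D0]².

Acceptor light alone is multiplied by almost nothing, whereas binding enlarges both factors.

Assign frames as bound when M exceeds a single threshold chosen for that trace. Stray light increases M during real events, so take the bound level from the stretch with the least of it. A frame occupied for half its duration works out to between one eighth and one quarter of that level. Try a threshold in this range, as long as it lies above the noise. Finally, draw the assignments over both channels and verify that every interval opens and closes with steps in opposite directions.

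For S15 on ribosomal RNA with a stable donor, this procedure gives automatic assignments even under very strong stray signal. Greater accuracy than manual adjustment has not been demonstrated, and its performance in other systems is not established. Retain the midpoint where the states are well separated and the background-subtracted baseline stays clearly beneath it. Elsewhere, use M, or move the cutoff by hand and verify the opposing steps.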